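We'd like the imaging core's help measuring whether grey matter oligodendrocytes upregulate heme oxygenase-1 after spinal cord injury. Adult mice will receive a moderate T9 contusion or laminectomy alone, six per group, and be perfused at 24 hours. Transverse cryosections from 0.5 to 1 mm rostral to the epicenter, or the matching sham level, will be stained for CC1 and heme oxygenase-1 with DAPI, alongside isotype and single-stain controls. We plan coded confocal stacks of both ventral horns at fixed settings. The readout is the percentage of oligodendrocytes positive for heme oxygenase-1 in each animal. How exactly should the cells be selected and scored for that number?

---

The usual approach would count CC1-positive cell bodies and ask how many contain heme oxygenase-1. That requires CC1 to identify the same cells in injured and sham tissue. The antibody recognises Quaking 7, which is abundant in mature oligodendrocytes but not exclusive to them. Astrocytes can label, and stress may change expression in other cells this close to a contusion. Because reactive astrocytes and myeloid cells can strongly induce heme oxygenase-1, even modest misclassification could create an apparent oligodendrocyte response confined to the injured group.

Isotype and single-stain controls address nonspecific binding and bleed-through, and should reveal blood-related autofluorescence, but cannot expose real CC1 binding in the wrong cell. Confocal stacks help separate neighbouring processes without settling identity. An independent lineage marker is therefore needed. SOX10 is preferable to OLIG2, which also occurs in some grey matter astrocytes, and to GFAP exclusion, which misses weakly expressing astrocytes.

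Damaged oligodendrocytes may also lose their markers or die by 24 hours, so responders could drop out of the count. Reporting oligodendrocyte density beside the percentage would show how far the result describes only survivors.

The size of the identity error is uncertain, but it is plausible enough that CC1 alone should not define the denominator. Add SOX10 and, with the heme oxygenase-1 channel hidden, sample both ventral horns systematically, selecting intact DAPI nuclei that are SOX10-positive and surrounded by CC1 cytoplasm. Then reveal the channel and measure its background-subtracted mean within each cell's perinuclear cytoplasm. Call a cell positive when it exceeds one preset threshold, such as the 99th percentile of equivalent cells in injured isotype sections, with signal inside the soma across consecutive planes. Divide positive cells by all selected cells to give one percentage per mouse, and compare the six values per group.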